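An empty vector encodes no enzyme, yet cells lacking the histone methylase EZH2 retain more methylation with it than with inactive EZH2. A relative, EZH1, possibly compensates until displaced. Variants scored against empty vector are consequently underrated. In general, a condition labelled as zero may contain activity that the experimenter never intended to subtract.

**Worked case**

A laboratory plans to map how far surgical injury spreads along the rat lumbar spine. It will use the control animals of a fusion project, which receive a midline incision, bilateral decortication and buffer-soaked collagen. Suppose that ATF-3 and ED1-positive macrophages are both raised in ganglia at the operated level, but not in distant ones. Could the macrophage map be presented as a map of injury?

These controls receive something besides the operation, and an overlooked contribution is always absorbed into whatever the control is thought to represent. Like the empty vector, the sponge lacks the active ingredient without being neutral, although the mechanisms differ. The map would exaggerate surgery's effect and conceal the implant's.

The conclusion is therefore unsupported. Buffer-soaked collagen can attract macrophages to neighbouring ganglia and nerves, probably without touching them. Coincident ATF-3 does not settle their origin, since surgery alone can produce as much ATF-3 with less accumulation. The laboratory should add identically operated, unimplanted rats and compare day-7 ED1 counts per area at each level. Failing that, it should name the soaked sponge as a likely contributor that the design cannot separate from surgery.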